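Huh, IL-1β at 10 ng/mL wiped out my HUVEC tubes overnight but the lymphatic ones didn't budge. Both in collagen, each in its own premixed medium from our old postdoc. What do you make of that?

My first suspect is the media, so get both recipes. Lymphatic cells form tubes poorly in serum-free collagen, so their mix may include forskolin, IBMX, SB239063 and tubacin, which together also protect HUVEC tubes from IL-1β. Mixes also differ in serum, growth factors and hydrocortisone, which dampens IL-1 responses.

Form the tubes as usual, then switch both cell types into each medium, with and without the same IL-1β aliquot. Untreated wells matter, since drug withdrawal alone might collapse lymphatic tubes. If protection follows the medium, test those drugs or hydrocortisone first. If the lymphatics survive in both, a real cell difference, perhaps less IL-1 receptor, becomes likely. Check for nuclear p65 at 30 to 60 minutes to see whether they sense the cytokine, and compare 0.1, 1 and 10 ng/mL.

Add a dead-cell stain to distinguish HUVEC death from tube collapse. If the premixes are old or undocumented, use one fresh medium for both during the challenge, since depleted growth factors could also leave the HUVECs vulnerable.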